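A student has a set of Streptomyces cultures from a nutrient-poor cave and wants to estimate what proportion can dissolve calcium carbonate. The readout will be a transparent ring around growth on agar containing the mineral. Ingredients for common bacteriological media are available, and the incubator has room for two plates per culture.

**1. Most people would put glucose in both plates, since acids made from sugar dissolve carbonate. Why could that mislead?**

The effect of glucose depends on the base. It can help on dilute nutrient agar but, for unknown reasons, inhibit clearing on minimal agar. With sugar everywhere, the majority of dissolvers may go unseen even while growing well.

**2. Which two plates should the student use?**

The essential one is sugar-free minimal agar with 2 g/l CaCO₃ and asparagine as the nitrogen source. The other is that same agar plus 5 g/l glucose, for cultures that need sugar. Every culture goes on both for four weeks at 28°C, with uninoculated controls, and receives separate scores for growth and clearing.

**3. How should the proportion be reported?**

Give it for each medium, then divide the number positive on at least one by the number tested to obtain a lower bound. Because suppression has not been widely tested, also compare how many cleared only without sugar and how many only with it. The remainder showed no detectable dissolution on these two media.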